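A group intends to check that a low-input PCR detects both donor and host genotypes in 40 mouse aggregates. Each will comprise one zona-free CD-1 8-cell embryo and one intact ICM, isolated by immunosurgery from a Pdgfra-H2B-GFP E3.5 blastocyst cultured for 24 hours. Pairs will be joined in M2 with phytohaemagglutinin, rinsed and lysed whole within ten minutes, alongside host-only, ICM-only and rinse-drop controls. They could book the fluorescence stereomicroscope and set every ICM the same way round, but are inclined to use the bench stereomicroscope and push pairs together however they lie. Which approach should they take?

These ICMs probably do have two different faces. After the extra day of blastocyst culture, primitive endoderm should have sorted towards the side that faced the cavity, with epiblast behind it, and the Pdgfra reporter would show which is which. Pushing pairs together as they lie will therefore put different donor cells against the host in different aggregates. If the group were following incorporation or cell fate, that could matter.

Here, though, each pair is lysed whole within ten minutes. There is no time for meaningful sorting, division or selective cell loss, and the same genomes enter the tube whichever face made contact. The PCR also reads DNA, so an epiblast cell with its reporter switched off supplies the donor genotype just as well as a bright endoderm cell.

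Could one face stick less well, so that the ICM falls off during rinsing? Phytohaemagglutinin binds surface sugars broadly, so adhesion doesn't rely on the two tissues forming their own junctions. An intact ICM is also visible under a bench stereomicroscope, and a pair coming apart would be apparent during ordinary transfer.

The ICMs will vary in cell number, and donor cells will probably outnumber the eight host cells, so unequal template could make one genotype harder to detect. But rotating an ICM cannot alter that ratio, and detecting both genotypes in such mixtures is the very thing being tested. Likewise, stray DNA from the trophectoderm destroyed during immunosurgery has nothing to do with orientation. The rinse-drop control addresses that carryover, while the host-only and ICM-only samples show whether each signal comes from the expected partner.

Orienting 40 ICMs under fluorescence would thus cost a booking and extra handling to standardise something that vanishes on lysis. They should use the bench stereomicroscope and push the pairs together however they lie.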